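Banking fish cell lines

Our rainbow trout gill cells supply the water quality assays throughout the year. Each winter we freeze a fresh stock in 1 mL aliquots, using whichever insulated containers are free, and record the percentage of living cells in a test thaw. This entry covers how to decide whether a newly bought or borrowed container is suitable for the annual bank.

1. Fit a vial holding 1 mL of freezing medium with a logging probe rated for −80 °C. The label cannot replace this, because one container may cool in a third of the time taken by another with the same rating.
2. Fill the other slots as planned, seal the lid around the wire and include any refrigeration step. Load and starting temperature both affect cooling.
3. Record every minute until the reading settles, on about four occasions, to reveal variation between runs.
4. Divide 30 °C by the minutes spent between −10 and −40 °C, aiming for about 1 °C/min. A fixed interval avoids the slow tail of the curve.
5. If the rate is well above target, add insulation or thermal mass and repeat. Then keep the load and shelf fixed, since the trace describes only that arrangement.
6. Thaw a pilot vial and compare cell number and dead fraction with unfrozen cells on days one and four. Freezing injury can take days to appear. Its timing in trout cells is uncertain, so watch longer if the controls have barely grown.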